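A label placed in something alive can change the behaviour it reports, and may change one group more than another.

Switching on a fluorescent label with arabinose, for example, can reduce protein secretion by Pseudomonas bacteria and their movement through a host cell's cytoplasm, for unknown reasons. Mutants unable to secrete stay inside vacuoles regardless. Identical labelling therefore makes the strains look too alike.

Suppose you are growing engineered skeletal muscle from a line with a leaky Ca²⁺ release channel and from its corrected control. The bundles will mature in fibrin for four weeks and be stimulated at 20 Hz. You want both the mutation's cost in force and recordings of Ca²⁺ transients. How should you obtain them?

Any indicator must bind the ion that this mutant mishandles, so it could affect the two lines unequally.

| Role | Bacteria | Muscle |
|---|---|---|
| Added for viewing | Induced label | Ca²⁺ indicator |
| Process at risk | Secretion | Ca²⁺ handling |
| More susceptible group | Normal strain | Possibly the mutant |
| Error | Difference understated | Weakness possibly understated |

The table cannot establish the direction. However, in phospholamban-mutant heart tissue, sustained expression of the sensor GCaMP6f can partly treat the disease, probably by buffering Ca²⁺, while slightly weakening controls. That is reason to check skeletal muscle.

Divide each line into untransduced, empty-vector and sensor arms, starting with eight bundles each and matching vector doses. Take the force deficit from the untransduced bundles. Record transients in the sensor arm, and cross-check them in sensor-free cells briefly loaded with Fura-2. If the mutant-to-control force ratio is higher with sensor than with empty vector, report that the sensor masks part of the deficit.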